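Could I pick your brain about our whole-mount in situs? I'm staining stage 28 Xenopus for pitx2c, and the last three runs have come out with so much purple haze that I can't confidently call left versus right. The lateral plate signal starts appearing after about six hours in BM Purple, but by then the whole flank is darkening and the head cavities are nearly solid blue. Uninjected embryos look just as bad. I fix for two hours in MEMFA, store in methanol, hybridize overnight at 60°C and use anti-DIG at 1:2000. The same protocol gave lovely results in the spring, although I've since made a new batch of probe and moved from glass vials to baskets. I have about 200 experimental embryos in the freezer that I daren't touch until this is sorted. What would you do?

I'd suspect the new probe first, probably too concentrated, followed by poor washing in the baskets.

1. Check the probe on a gel, remaking it from fully linearized template if it looks wrong. Otherwise, repurify it and try 0.1, 0.3 and 1 µg/ml.
2. Run that series on spare embryos in both vials and baskets, with no-probe controls and any remaining spring probe. Haze that tracks dose implicates the probe, while haze only in baskets implicates washing.
3. If it's the baskets, return to vials. Either way, puncture the head cavities, which trap reagents, and wash overnight after antibody.
4. If no-probe embryos darken in vials too, replace the block and BM Purple, and try fresh antibody at 1:4000.

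Once pitx2c is cleanly left-sided, try twenty experimental embryos. The rest will keep for months in methanol.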